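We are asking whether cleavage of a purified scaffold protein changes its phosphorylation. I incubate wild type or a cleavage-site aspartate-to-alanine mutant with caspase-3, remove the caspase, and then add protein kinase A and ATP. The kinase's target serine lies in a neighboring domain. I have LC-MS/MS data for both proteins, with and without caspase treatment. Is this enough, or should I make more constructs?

Most people would start by comparing wild type with the point mutant, and here that is the right approach.

Such a mutant can mislead when the enzyme that cuts is also the one that modifies. The enzyme may stay docked on the uncleavable site and neglect nearby targets, making cleavage appear necessary. In that case you would disrupt docking and confirm by deleting the site. Your cutting and modifying enzymes are different, and the caspase is gone before the kinase arrives, so you do not need those constructs.

Check on a gel that caspase treatment cuts wild type and spares the mutant. For each sample, divide the phosphorylated peptide's signal by the combined phosphorylated and unphosphorylated signals. Use a time point before phosphorylation plateaus, and compare independent reactions.

The two untreated proteins should agree, which shows that the substitution itself does not affect the readout. If caspase treatment then shifts wild type beyond replicate variation while leaving the mutant unchanged, you can attribute the shift to cleavage.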